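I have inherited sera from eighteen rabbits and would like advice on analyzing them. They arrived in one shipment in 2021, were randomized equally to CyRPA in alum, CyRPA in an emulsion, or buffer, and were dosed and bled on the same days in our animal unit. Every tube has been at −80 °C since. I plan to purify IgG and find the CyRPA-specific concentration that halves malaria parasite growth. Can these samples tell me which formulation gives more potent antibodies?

Yes, go ahead with the sera you have. Stored samples can mislead when one vaccine's sera come from an earlier cohort than the other's, because potency per microgram of specific IgG can shift between cohorts. Your rabbits were randomized from one shipment and immunized together, so formulation is not confounded with cohort. They also share a storage history. No new animals are needed.

Quantify all samples together against the same tag-free CyRPA, converting ELISA units to mass with affinity-purified specific IgG. Titrate each rabbit's purified IgG in the growth assay, spreading both formulations and the buffer controls evenly across plates. Multiply total IgG in each well by that rabbit's specific-to-total ratio. Then fit a four-parameter logistic curve against log concentration and interpolate the concentration giving 50% inhibition. Report a lower bound for any vaccinated animal that never approaches that level.

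Compare the formulations on the log scale and give the geometric mean ratio with its confidence interval. With six rabbits per group the interval may be wide, so a nonsignificant result would not establish equivalence.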